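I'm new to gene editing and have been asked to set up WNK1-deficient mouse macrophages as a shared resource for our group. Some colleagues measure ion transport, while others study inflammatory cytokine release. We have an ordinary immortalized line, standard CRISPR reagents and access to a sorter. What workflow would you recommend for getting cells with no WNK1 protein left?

First ask who needs a functioning inflammasome, because that decides the starting cells. Ordinary immortalized macrophages appear to tolerate permanent WNK1 loss poorly. The likely reason is that chloride and potassium depletion activates NLRP3 and kills them, leaving you with clones that retain a good allele. Sorting earlier would not prevent this.

For the transport work, get a line missing NLRP3, ASC or caspase-1. Target Wnk1 exon 1 with lentiviral Cas9-GFP, clone the fluorescent cells, and test 30–40 colonies by sequencing and western blot. Budget for around 20% being null, and bank matched control clones with them.

For colleagues measuring IL-1β, immortalize macrophages from mice carrying CreERT2 and two floxed Wnk1 alleles. Grow and freeze these with the gene intact. Before each experiment, give 4-hydroxytamoxifen for 48 hours at a dose that clears the protein on a blot, then assay straight away with treated controls. Primary cells from homozygous floxed LysM-Cre mice are another option.

The cloning barrier is not firmly established, so track your own genotype frequencies as you go.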